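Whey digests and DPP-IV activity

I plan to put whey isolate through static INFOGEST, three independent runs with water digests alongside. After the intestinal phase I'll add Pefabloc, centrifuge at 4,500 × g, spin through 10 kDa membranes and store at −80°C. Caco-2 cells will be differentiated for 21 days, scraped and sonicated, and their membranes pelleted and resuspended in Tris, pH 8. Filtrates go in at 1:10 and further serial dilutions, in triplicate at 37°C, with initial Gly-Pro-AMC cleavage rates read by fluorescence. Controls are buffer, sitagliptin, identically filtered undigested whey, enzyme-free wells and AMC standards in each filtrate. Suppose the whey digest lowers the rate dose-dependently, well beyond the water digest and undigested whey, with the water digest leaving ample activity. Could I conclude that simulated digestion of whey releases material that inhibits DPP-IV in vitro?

What reaches the assay well besides whey peptides? The filtrate also carries salts, some bile acids, fragments of digestive enzymes and Pefabloc. The last deserves attention because DPP-IV is a serine peptidase, and Pefabloc is small enough to cross a 10 kDa membrane. However, the water digest receives the same addition and leaves ample activity, so carryover alone cannot explain the result. Whey would, if anything, be expected to consume some of the reagent. It could also shift how much bile passes the filter, but that is a weak explanation for a large effect after tenfold and further dilution.

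Next we can ask what stays behind. Centrifugation and filtration remove intact pancreatic enzymes, along with aggregates and some hydrophobic peptides. Losing active peptides would make us underestimate inhibition. Intact whey proteins are also largely retained, so the undigested control tells us whether small inhibitors were already present. That is the comparison we need to argue that digestion released them.

In the well, Caco-2 membranes contain other peptidases that may trim the peptides further, and some peptides may compete as DPP-IV substrates. Initial rates limit the time for trimming, and competition still counts as inhibition of the measured reaction. We are making no claim about a particular sequence or mechanism. Gly-Pro-AMC is reasonably selective, and sitagliptin shows how much of its cleavage belongs to DPP-IV. Diluting a near-neutral digest into Tris also makes a substantial pH shift unlikely.

Finally, the released AMC has to be seen. The digest could quench it or fluoresce itself, but standards in each filtrate and enzyme-free wells address both possibilities, including substrate cleavage by the filtrate.

I would go ahead as planned. Given those results, we could conclude with good confidence that simulated digestion of whey releases filterable material that inhibits DPP-IV in vitro. The remaining risk of an artefact looks small, and the wording rightly makes no promise about absorption or effects on blood glucose.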